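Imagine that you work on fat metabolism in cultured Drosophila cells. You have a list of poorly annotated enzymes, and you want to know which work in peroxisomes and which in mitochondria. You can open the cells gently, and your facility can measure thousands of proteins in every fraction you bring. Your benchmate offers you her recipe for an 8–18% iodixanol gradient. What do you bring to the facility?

Ask what gets sorted. At equilibrium, her gradient sorts by density. Pelleting also depends on diameter squared: double the width, quadruple the speed. That is probably why finely stepped spins can distinguish these organelles better. So bring nine successive pellets, finishing around 120,000 × g, and the last supernatant. Your likely blind spots are lysosomes against mitochondria, and endoplasmic reticulum against either peroxisomes or plasma membrane.

Now, I am extrapolating from one human line, and findings elsewhere are mixed. Mouse liver peroxisomes, pelleted first, settle well below mitochondria in denser iodixanol. Test your fly markers beforehand.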